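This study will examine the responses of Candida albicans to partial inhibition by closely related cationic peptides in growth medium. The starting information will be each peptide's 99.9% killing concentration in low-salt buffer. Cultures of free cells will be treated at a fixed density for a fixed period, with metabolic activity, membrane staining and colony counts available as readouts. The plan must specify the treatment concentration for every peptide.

Concentrations will be assigned individually, without a common conversion from buffer. In dilute RPMI cultures, the concentration giving 90% inhibition (IC90) equals the buffer killing concentration for one cecropin D derivative and is about 30 times the buffer figure for its analogue. As this is established only for one pair and strain, neither ratio will be assumed.

Each peptide will be diluted twofold in the final medium, across a range extending both under and over its buffer value. Cell density and exposure will match the main experiment. Blank-corrected XTT signals will be divided by those of untreated controls, and the IC90 will be located where this fraction reaches 0.1.

Lower concentrations will be assessed first. A dose will qualify if activity is partly reduced and most cells exclude Sytox Orange. If none qualifies, intermediate concentrations will be tested. Statements about survival will rest on colony counts, and altered culture conditions will require fresh curves.

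The main experiment will use each peptide's qualifying dose, including any that falls under its buffer killing concentration.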